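Whole-mount RNA staining is intended to map gene expression. In tadpole tails, the rod-like notochord stains well when freshly cut but faintly once healing seals it, mimicking a gene switching off.

Acid hydrolysis is intended to measure the sugars in cellulose. Coarse powders can yield too little glucose, probably because acid soaks slowly into their tightly packed particles. In both methods, material that reagents fail to reach is undercounted.

**Worked case**

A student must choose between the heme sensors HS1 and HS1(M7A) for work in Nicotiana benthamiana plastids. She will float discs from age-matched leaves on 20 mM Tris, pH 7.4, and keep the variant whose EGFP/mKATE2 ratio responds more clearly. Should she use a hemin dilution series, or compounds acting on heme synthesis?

Hemin, like the stain and the acid, must work its way inward, and the leaf corresponds to the sealed rod or dense particle. If little penetrates, both variants will seem insensitive. Surfactant-free hemin can indeed leave ratios unchanged, cytosol included, probably owing to weak uptake. Longer treatment helps with tails and powders, but has no established benefit here.

She should therefore alter synthesis. The precursor 5-aminolevulinic acid (0.5, 1 and 2 mM, 24 hours in darkness) raises heme and lowers the ratio. Gabaculine (125, 250 and 500 µM, 24 hours) does the reverse. Plastids, mitochondria and cytosol respond, whereas nuclei scarcely do. Since experience with hemin varies among laboratories, she should test it alongside, but select the variant from these two dose responses, each against its own mock.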